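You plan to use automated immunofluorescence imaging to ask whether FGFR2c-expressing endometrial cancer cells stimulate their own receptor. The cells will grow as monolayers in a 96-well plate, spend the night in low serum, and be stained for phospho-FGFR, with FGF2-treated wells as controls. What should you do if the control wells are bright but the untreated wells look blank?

**Possible problem:** The overnight incubation may have erased the activity. In one FGFR2c endometrial line in two-dimensional culture, starvation sharply reduces basal phosphorylation and endogenous FGF2, yet added FGF2 still activates the receptor strongly. Bright controls therefore cannot validate blank wells. Loss of the cells' ligand is the likely explanation, though withdrawal of a serum activator is also possible. Experience differs among labs, and FGF signaling can continue without serum in other cancers, so test your own cultures.

**Procedure:**

1. Repeat the plate with wells that remain in 10% serum beside wells held in 0.5% serum for 16 hours. This is the essential change.
2. Divide each set among vehicle, 300 nM infigratinib, 10 ng/mL FGF2 plus vehicle, and FGF2 plus infigratinib. Add 5 µg/mL heparin sulphate to all four, and fix after 30 minutes.
3. Image with identical settings, and score only the fluorescence that infigratinib, an FGFR inhibitor, eliminates.
4. Stain extra wells at each serum level for FGF2, without adding any ligand.

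**Interpretation:** Full-serum wells may be equally bright with and without FGF2, because high basal activity can mask the response. Judge that control in the starved wells. If both media lack basal signal, make sure that added FGF2 worked before reporting none detected.

**Tracing the source:** This plate cannot tell you where an activator comes from. Compare verified FGF2 knockdown with a non-targeting control in 10% serum. A decrease that added FGF2 reverses supports an autocrine loop. If the signal remains, leave the source unassigned, since leftover FGF2, another ligand or serum could sustain it.

**Resolution:** Where both FGF2 and basal phosphorylation survive the night, continue in low serum. Where starvation reduces basal signal, run the imaging assay in full serum.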